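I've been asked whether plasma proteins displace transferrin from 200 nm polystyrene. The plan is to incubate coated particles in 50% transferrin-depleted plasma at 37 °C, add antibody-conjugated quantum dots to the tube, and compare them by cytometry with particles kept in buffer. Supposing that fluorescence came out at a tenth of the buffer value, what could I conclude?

I'd be treating less binding as less target, although the target has different neighbours in the two tubes. An obstructed site is as dark as a departed one. Certain antibody fragments bind lone HIV envelope subunits but miss the closed assembly, probably because the other subunits are in the way.

My neighbours would be plasma proteins clinging weakly to the particles. I might announce 90% displacement when nothing had left.

In fact, labelling in 50% plasma gives about 5–20% of the buffer signal even with the epitopes retained, probably through such screening. A tenth wouldn't establish displacement at all.

I'll work near 10¹¹ particles/mL throughout, deliberately reading many per event, and compare titration plateaus. The deciding sample will see plasma, then a wash, then probe in buffer. Recovery would mean that the epitopes stayed, while a persistent deficit would send me to a gel to look for exchange. I'll also read prelabelled, washed particles in plasma to test for quenching, and measure leftover free transferrin before blaming screening.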